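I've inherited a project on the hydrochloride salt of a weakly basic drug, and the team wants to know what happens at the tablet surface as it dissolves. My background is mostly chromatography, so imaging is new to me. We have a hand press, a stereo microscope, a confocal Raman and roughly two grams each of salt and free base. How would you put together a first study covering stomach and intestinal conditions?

I'd watch compacts dissolve under the stereo microscope, then use Raman to identify whatever forms. The main thing to look for is a crust of free base, which can slow dissolution at intestinal pH.

First collect reference spectra of both forms, dry and wet, and pick two or three bands that distinguish them, much as you would resolved HPLC peaks. Add amorphous base if it survives melting and quenching. Use 785 nm if available, starting at low power to avoid burning.

Press 50 mg compacts of pure salt, 5 mm across, at about 150 MPa (3 kN). Fix each in a dish with inert wax, leaving one face exposed, and add 20 mL of medium at 37 °C. Compare 0.01 M HCl containing 34 mM NaCl, 50 mM phosphate at pH 6.8, and 30 minutes in acid followed by phosphate. Triplicates use only 450 mg. Include a free base control for each condition.

Photograph every 30 seconds for an hour with fixed, low-angle lighting and consistent gentle stirring. Take HPLC samples at 5, 15, 30 and 60 minutes, and check the final pH. Use extra compacts for Raman at the times when the surface changes, blotting and measuring five to ten spots immediately, since drying can itself cause crystallisation. An immersion objective is better if you have one. Sample any cloudy liquid or loose precipitate separately, as it may differ from the surface. For layer thickness, split a compact and map across it, because optical depth scans distort distances.

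Sharp base bands indicate a crystalline crust, while broad ones suggest amorphous material. Before calling anything amorphous, compare its whole spectrum with the quenched base and check early and late wet samples between crossed polarisers, rotating the slide to see whether crystals light up. Another polymorph can share an amorphous band position, and droplets can crystallise while staying round. A spectrum matching none of your references could be a polymorph, hydrate or phosphate salt, so save some for XRPD. Slow dissolution in acid with an unchanged spectrum suggests suppression by chloride.

Practise on one compact first, and if it crumbles, leave the next in an acid-resistant holder. Finally, repeat the key condition in 5 to 10 mM phosphate, since the salt acidifies its own surface and strong buffer can exaggerate conversion. Move to FaSSIF and formulated tablets after that.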